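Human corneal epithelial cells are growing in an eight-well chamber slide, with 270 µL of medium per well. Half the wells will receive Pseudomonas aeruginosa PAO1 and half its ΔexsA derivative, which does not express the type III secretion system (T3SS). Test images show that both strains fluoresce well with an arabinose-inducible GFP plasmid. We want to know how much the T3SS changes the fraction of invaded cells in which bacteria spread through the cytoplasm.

A quick comparison using that plasmid in both strains would tend to underestimate the T3SS contribution. To see why, let W and M be the undisturbed fractions of invaded cells showing spread for wild type and mutant. We want D = W − M.

Killed bacteria retain constitutive GFP, which is why fluorescence is induced after antibiotic treatment. But induction can reduce secretion and spread, changing W to kW, where k is the share of spread retained. The mutant stays in vacuoles, leaving M near zero. We therefore observe kW − M, which falls short of D by (1 − k)W. Treating the strains identically does not cancel an effect that acts on only one.

No established k is available to divide by, since the evidence involves one background and construct. Lowering arabinose is not a proven remedy either. Wild type thus needs an inducer-free label that marks cytoplasmic bacteria, and a T3SS-promoter GFP reporter does this. The mutant cannot activate that reporter, so it retains inducible GFP. The procedure follows.

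1. Pilot both labels in wild type and compare spread, because brightness, viable counts and host death can miss the change.
2. Grow wild type with and without the inducible plasmid, each with and without arabinose. Trigger secretion with 2 mM EGTA and compare precipitated supernatants on a gel, normalized to culture density. Use separate labels unless both secretion and spread are preserved.
3. Infect at a multiplicity of 10. At 3 hours, exchange into medium containing 200 µg/mL amikacin and propidium iodide.
4. At 3.5 to 3.75 hours, add 30 µL of 10% L-arabinose to each mutant well's 270 µL, giving 1%.
5. Image hourly from 4 to 20 hours. Among invaded cells excluding propidium iodide, calculate the fraction with spread and subtract mutant from wild type. Do not compare brightness.

Finally, cells containing only T3SS-off bacteria vanish from the wild-type denominator, pushing its fraction above W. Report the result as applying to T3SS-expressing bacteria, and use inside/outside antibody staining of parallel fixed wells for the whole population.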